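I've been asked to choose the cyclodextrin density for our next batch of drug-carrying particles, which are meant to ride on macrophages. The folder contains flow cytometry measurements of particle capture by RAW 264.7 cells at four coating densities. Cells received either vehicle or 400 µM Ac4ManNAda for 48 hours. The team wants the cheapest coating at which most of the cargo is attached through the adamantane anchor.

I should add uncoated particles before choosing anything. Adamantane labeling itself activates these cells, raising CD11b and pushing CD86 and F-actin near LPS levels without nitric oxide. Ordinary engulfment could therefore make a sparse coating look adequate against vehicle cells.

Within one labeled batch, I'll calculate (coated capture − uncoated capture) / coated capture, and choose the lowest density clearly exceeding one half, confirming with amantadine-preblocked particles. I'll also measure those markers without cyclodextrin after free amantadine (up to 800 µM) or 2 mM ManNAc. A response to amantadine but not ManNAc would point to the cage.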